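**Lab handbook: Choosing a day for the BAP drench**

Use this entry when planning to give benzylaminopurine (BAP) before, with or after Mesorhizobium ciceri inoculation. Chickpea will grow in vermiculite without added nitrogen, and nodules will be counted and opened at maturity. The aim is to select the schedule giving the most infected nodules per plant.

1. Judge infection from toluidine blue sections. BAP induces uninfected pseudonodules that look pink when mature, though that colour is unquantified. Infected nodules have large, dark purple cells, while pseudonodules have smaller cells, unstained inside.
2. Include uninoculated BAP plants for every date, plus inoculated and uninoculated solvent controls, to reveal where colour misleads.
3. Section a random sample per plant and multiply its total count by the infected fraction, since roots may carry both types. This estimate is unvalidated.
4. If pink structures lack infected cells, choose the schedule from the section-based counts.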